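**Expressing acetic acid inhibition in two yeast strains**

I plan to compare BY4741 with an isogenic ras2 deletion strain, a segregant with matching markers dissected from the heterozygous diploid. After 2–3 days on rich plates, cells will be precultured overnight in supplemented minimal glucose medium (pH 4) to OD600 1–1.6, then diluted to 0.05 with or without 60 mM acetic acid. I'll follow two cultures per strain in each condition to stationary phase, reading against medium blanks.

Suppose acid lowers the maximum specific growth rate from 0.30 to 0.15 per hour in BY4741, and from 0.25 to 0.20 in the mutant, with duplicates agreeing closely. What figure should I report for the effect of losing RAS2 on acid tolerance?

Growth rate in acid reflects both a strain's ordinary growth and its sensitivity, so each strain must be scaled to its own untreated rate. BY4741 retains 0.15/0.30, or 50%, while the mutant retains 0.20/0.25, or 80%.

Could a stray mutation in this segregant be responsible? It would need to have a large effect on acid tolerance and to have either arisen in the mutant's short, acid-free history or segregated with the deletion from an isogenic diploid. That is unlikely, and the most obvious suppressors of slow ras2 growth would restore PKA activity and tend to reduce stress resistance. Your result instead fits the lower PKA activity expected from the deletion.

Report that **losing RAS2 reduces growth-rate inhibition from 50% to 20%, a difference of 30 percentage points**, in 60 mM acetic acid at pH 4. Equivalently, relative growth is 1.6-fold higher. Give the four rates and duplicate values alongside, since they show that the mutant grows more slowly without acid but outgrows BY4741 in its presence.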